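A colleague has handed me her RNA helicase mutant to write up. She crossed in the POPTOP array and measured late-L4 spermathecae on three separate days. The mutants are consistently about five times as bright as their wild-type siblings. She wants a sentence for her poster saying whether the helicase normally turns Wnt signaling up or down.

"Down" is tempting, but this tissue's array can brighten when nuclei retain POP-1. Even disabling the activator LIT-1 doubles or triples its output. Reports are mixed, so I should verify that with our line.

I will compare spermathecal GFP::POP-1 between mutants and siblings, then count seam cells for independent, if indirect, fate evidence. Higher nuclear POP-1 plus fewer than 16 cells per side would suggest the helicase actually supports signaling. Until both measurements agree, her poster should say only that the mutation increases reporter fluorescence.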